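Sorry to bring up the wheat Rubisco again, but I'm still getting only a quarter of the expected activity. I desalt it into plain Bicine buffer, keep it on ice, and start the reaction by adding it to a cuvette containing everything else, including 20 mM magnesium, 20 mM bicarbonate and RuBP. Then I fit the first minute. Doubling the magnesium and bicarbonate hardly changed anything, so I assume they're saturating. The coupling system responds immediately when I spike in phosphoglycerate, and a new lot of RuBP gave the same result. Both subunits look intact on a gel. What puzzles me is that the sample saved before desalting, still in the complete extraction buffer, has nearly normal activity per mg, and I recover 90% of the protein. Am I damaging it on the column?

Probably not. Your Rubisco is most likely losing its activation. Each active site needs a lysine carbamylated by CO2 and stabilised by magnesium, and desalting into plain Bicine removes both. When that enzyme enters the cuvette, RuBP binds tightly to the uncarbamylated sites and blocks reactivation. That explains why extra magnesium and bicarbonate hardly help, and why the sample in extraction buffer is fine.

Activate it before it meets RuBP:

1. Add 20 mM MgCl2 and 10 to 20 mM fresh NaHCO3 to the desalted enzyme at pH 8.0 to 8.2. Next time, equilibrate the column in this buffer too.
2. Incubate it in a capped tube at 25 °C for 20 to 30 minutes. Activation is slow on ice, and prolonged cold can itself reversibly inactivate wheat Rubisco.
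3. Start the assay with this enzyme, or activate it in the cuvette and add about 0.5 mM RuBP last.
4. Keep fitting the first minute after any brief coupling lag, since the rate normally declines later.

For a quick test, split one desalted sample. Assay one portion your usual way, and sample the other after 5, 15 and 30 minutes of activation. Give the undesalted material the same treatment. If the specific activities converge, the column is cleared, and the plateau tells you how long to activate routinely.

If recovery is only partial, add back whatever else the extraction buffer contained, starting with 5 mM DTT in case thiols have oxidised. For enzyme that has spent hours on ice or been frozen, try 10 to 20 minutes at 35 to 40 °C in activation buffer, then return it to assay temperature. If a gap still remains, measure both protein concentrations against standards in their matching buffers, since extraction additives can skew the activity per mg.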